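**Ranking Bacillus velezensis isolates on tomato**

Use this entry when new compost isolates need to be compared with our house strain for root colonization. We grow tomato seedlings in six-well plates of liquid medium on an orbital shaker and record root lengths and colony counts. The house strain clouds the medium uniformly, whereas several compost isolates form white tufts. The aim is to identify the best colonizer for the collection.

A root count records only the cells that stay attached all the way from well to harvest tube. Tufted isolates can grow a biofilm wider than the root and lose most of it on that journey. They may therefore score modestly while being excellent at colonizing other plants. Steps 2 to 4 matter most.

1. Inoculate two groups of six or more similar seedlings per isolate, with imaging spares, and incubate for 48 hours. Two groups are needed because counting destroys the sample.
2. Dip every root slowly in fresh medium twice. Never continue until the tufts are gone, as that removes the population being measured.
3. Image the spares in the well and after dipping. This shows which isolates are being undercounted.
4. Harvest one group. Pair each intact seedling of the other with a sterile recipient in fresh medium, recording their identities. Shake at roughly 90 rpm for 48 hours, then dip and harvest the recipient. Add no inoculum, so that all its bacteria originate from the donor.
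5. Measure each harvested root and sonicate it in 1 mL of saline until counts plateau. Inspect the suspension microscopically, because a clump or chain yields only one colony.
6. Plate dilutions. To allow for root size, use CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).
7. Order the isolates by mean log CFU/mm in each assay and accept a shared leader. Where the orders differ and images show major shedding, give recipients priority, because direct counts then set only a floor.

Recipient counts also suffer rinsing losses, and they reflect donor load and growth as well as spread and attachment. Direct counts may be enough if firm attachment is your interest. The procedure derives from one hydroponic Bacillus lineage and offers no correction factor. Test winners in pots before claiming soil persistence or plant benefit.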